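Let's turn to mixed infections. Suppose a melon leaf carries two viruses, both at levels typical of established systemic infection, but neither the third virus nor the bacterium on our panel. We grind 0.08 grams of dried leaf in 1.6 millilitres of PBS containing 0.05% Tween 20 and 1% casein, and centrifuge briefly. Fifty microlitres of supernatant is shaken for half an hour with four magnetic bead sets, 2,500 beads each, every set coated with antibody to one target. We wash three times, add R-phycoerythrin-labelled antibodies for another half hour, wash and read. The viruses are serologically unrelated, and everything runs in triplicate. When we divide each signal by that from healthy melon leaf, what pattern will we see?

Dried leaf at one part in twenty makes a rich extract, so we might wonder whether excess virus could soak up the labelled antibody and depress the signal. However, we wash away unbound virus before adding the label, so abundant antigen simply brings its beads towards saturation. Each virus also has its own beads and antibodies, leaving little scope for competition or cross-reaction. We will therefore see two strongly raised ratios, well above a typical cutoff of two or three, while those for the third virus and the bacterium stay near one. The two positives need not be equally high, since titres and antibodies differ, but we will identify both infections in each replicate.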